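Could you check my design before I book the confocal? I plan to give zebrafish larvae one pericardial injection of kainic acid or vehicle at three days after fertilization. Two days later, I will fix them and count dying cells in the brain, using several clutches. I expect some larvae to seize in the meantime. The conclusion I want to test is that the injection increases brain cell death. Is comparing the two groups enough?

Yes, that comparison answers your question. Injected kainic acid stays in the larval head for days, which matters when someone wants to call late seizures spontaneous. That claim requires tissue measurements showing the drug near blank.

You are asking only whether the injection increases cell death, and the answer holds whether or not the drug has cleared. Randomize siblings between treatments, fix them at the same age, count blind and compare the groups with clutch taken into account. Go ahead without a drug assay, and report any difference as an effect of kainic acid injection.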